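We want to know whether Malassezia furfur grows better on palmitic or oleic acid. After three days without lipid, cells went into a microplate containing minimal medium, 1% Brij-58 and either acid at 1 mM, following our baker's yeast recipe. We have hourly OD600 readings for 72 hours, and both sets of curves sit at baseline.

Most people would first reduce the detergent, but even 0.001% Brij-58 gives no growth. Reason instead from what raises OD. Cells need both a usable acid and a compatible carrier. Brij-58 suits Saccharomyces fatty acid synthase mutants but fails with starved Malassezia, so these curves cannot rank the acids.

Therefore keep the acids and substitute 1% Tergitol NP-40, which is not Nonidet P-40. Include inoculated Tergitol-only wells and subtract matching cell-free blanks. Because Tergitol alone supports no growth, any growth reflects the added acid. Expect both acids to work comparably well.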